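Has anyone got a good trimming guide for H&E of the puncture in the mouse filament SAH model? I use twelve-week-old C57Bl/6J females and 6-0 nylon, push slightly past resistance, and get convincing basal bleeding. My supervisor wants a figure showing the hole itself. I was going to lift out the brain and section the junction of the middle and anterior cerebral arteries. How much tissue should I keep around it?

Keep the entire intracranial internal carotid, starting at the carotid canal. In C57Bl/6 mice, the filament usually appears to puncture this artery proximally, where it bends sharply after entering the skull, so your junction block would probably miss the hole. Before lifting the brain free, cut flush with the canal's inner opening. Retain both distal branch origins too, because sites vary between mice and probably with strain or filament size. The evidence is modest, so check in freshly euthanized pilots by leaving the filament in and finding its exit.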